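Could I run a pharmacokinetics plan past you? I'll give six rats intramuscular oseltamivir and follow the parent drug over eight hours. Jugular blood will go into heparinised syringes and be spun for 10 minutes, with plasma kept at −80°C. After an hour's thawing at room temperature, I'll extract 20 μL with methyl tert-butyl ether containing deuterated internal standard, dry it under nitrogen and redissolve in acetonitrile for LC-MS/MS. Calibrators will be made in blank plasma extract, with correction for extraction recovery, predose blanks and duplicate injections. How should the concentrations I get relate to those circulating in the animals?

Let me follow the drug from the syringe onwards, because I wonder whether it survives the handling. Oseltamivir is an ethyl ester prodrug, converted to its active carboxylate by carboxylesterases. In people that happens mainly in the liver, but rats have abundant carboxylesterase in the plasma itself. Heparin does nothing to inhibit it, so conversion will continue after you draw the blood.

Is there enough time for that to matter? Hydrolysis in rat plasma is substantial over roughly tens of minutes to an hour. You have collection and a ten-minute spin, then a full hour thawing at room temperature. Storage at −80°C pauses the reaction but preserves the enzyme, which resumes work as the sample melts. I would expect a sizeable loss, possibly most of the parent, although the exact fraction depends on temperature and timing.

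Would anything in the assay correct for it? The deuterated standard arrives with the extraction solvent, after the loss has occurred. Calibrators made in blank extract never meet active enzyme, and the recovery correction only covers extraction. Predose blanks will be clean and duplicate injections will agree, so the run could look excellent while being wrong.

I would collect into chilled tubes already containing an esterase inhibitor such as dichlorvos, spin cold, freeze promptly and thaw on ice. Make the calibrators in inhibited plasma, and before dosing any animals, spike fresh rat blood and take it through the whole procedure, comparing it with an immediately quenched aliquot to confirm protection.

With the plan as it stands, your concentrations will be substantially and variably below those circulating in the rats. That will underestimate Cmax and AUC and overestimate apparent clearance, so the esterase needs to be stopped at collection.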